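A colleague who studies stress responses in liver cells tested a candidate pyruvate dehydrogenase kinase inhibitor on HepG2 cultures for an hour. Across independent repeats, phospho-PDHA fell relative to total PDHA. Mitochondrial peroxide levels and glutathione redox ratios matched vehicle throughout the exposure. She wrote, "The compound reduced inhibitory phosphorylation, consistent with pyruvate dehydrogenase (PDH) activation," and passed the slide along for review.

Her interpretation is sound. The thing to ask of such a blot is whether the treatment raised oxidants, as peroxide or catalase inhibition would. Under those conditions, three cysteines on DLAT, the complex's E2 subunit, can become reversibly oxidized, and activity can drop even as PDHA loses its inhibitory phosphate. That effect has not appeared uniformly across laboratories, so anyone using an oxidizing treatment should check it with a direct activity assay without reductants.

Here, both redox measurements stayed at vehicle levels for the whole hour. There is no reason to invoke DLAT oxidation, and phosphorylation keeps its ordinary meaning. The decline is also just what a kinase inhibitor should produce.

She can finish the analysis as planned. She should confirm that the bands lie within the detector's linear range, express each phospho-to-total ratio relative to its vehicle control, and plot the individual repeats. Thiol labeling and cysteine mutants are unnecessary for this claim, and the sentence can stay on the slide as written.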